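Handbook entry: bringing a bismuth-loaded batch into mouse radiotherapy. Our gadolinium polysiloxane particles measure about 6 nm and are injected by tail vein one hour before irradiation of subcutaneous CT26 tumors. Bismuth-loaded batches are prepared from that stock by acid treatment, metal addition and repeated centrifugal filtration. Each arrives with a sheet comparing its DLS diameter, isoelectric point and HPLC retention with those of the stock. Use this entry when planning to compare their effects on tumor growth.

1. Treat the new batch's interval as unknown, however well the sheet matches. Processing may deplete the smallest particles, and near 6–8 nm a slight increase in size sharply reduces renal filtration. DLS, with its sixth-power weighting of diameter, may not register an extra 1–2 nm.

2. Size batch and stock in one session by Taylor dispersion coupled to ICP-MS. Use a sum-of-Gaussians fit so that fragments do not distort the particle result. Each component has D = r²t/(24σ²) and diameter kT/(3πηD). Here r is capillary radius, t is mean elution time, σ² is temporal variance, kT is thermal energy and η is viscosity.

3. Always run biodistribution for both, because no sizing result demonstrates equal clearance. Use the treatment dose and at least three CT26-bearing mice per formulation at 1, 4 and 24 hours and 7 days. Measure bismuth and gadolinium in blood, tumor, kidney, liver, spleen and in-field skin and muscle. Serial MRI is only a supplement, as its signal also reflects gadolinium loading.

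4. Give each formulation an interval at which tumor metal is still high after blood, skin and muscle levels have fallen. This is the key decision. The tumor can peak while plenty of particles still circulate, and irradiating then may sensitize normal tissue. Insert extra time points if you miss the decline.

5. Compare tissue and injected bismuth-to-gadolinium ratios. A match is consistent with intact particles, though it is not proof. Request liver enzymes and histology if hepatic uptake increases, to look for injury.

6. Include matched-interval groups whenever the chosen times differ. Otherwise, timing and exposure are confounded with the effect of bismuth.

7. Record the interval for this formulation and model only. The supporting evidence is sparse and the size mechanism is unconfirmed. This entry does not cover intratumoral dosing and may matter less far from the renal threshold.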